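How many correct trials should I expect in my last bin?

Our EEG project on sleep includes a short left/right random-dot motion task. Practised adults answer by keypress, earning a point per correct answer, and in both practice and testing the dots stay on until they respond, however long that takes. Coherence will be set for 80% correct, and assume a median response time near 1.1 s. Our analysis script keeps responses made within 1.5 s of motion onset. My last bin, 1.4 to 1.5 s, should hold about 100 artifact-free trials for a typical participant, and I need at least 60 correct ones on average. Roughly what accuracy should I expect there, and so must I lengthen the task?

The 80% figure is an average over all response times, so I need to know whether anything makes responses at 1.4 to 1.5 s unusually poor. The dots stay on until the keypress, which means slow decisions still have fresh evidence behind them and don't depend on a fading memory. The points reward correctness, with no bonus for speed. People may hurry a little to finish, but that gives them no reason to start guessing at this particular moment.

The 1.5 s limit would matter if participants experienced it as a deadline, because my last bin would collect their last-moment guesses, although findings on such deadline guessing are mixed across labs. But it exists only in the script, and practice was also untimed, so they have no learned deadline to bring into testing. Discarding later responses cannot change those already in the bin. With a median of 1.1 s and an ordinary spread, I'm probably looking near the 70th to 80th percentile, well short of the extreme tail where sleepy lapses would concentrate.

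Selecting slower trials does still select somewhat weaker evidence. With constant evidence quality and a fixed decision threshold, accuracy would stay near 80% at every response time. Fluctuating attention and mild urgency tend to make errors slower than correct answers, so I should take off a few points, which puts me in the middle to upper seventies.

Artifact rejection is already allowed for in my 100 trials, so I need 60% accuracy. At 75%, I get 75 correct, with a binomial standard deviation of a little over four. Differences between participants will widen that spread, but my requirement concerns the average, and even a pessimistic 70% clears it by ten trials.

I expect roughly 75% accuracy, or about 75 correct trials in the last bin. The exact figure could be off by five points or so, but I'm confident the average will exceed 60, and I'll keep the task at its current length.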